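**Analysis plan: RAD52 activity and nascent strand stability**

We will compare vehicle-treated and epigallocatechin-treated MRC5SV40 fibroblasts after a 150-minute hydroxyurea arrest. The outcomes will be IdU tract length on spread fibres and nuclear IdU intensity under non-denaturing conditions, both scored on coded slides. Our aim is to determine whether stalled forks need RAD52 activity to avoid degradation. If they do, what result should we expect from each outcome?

We expect brighter staining but no significant tract shortening, because conventional spreads miss the MRE11-dependent shortening that an S1 nuclease protocol reveals in this system. Unchanged length will therefore not count as protection.

Both groups will undergo direct spreading, buffer-only mock digestion and S1 digestion, with inhibitor compared against vehicle within each. Shortening unique to S1 will indicate otherwise undetected single-stranded DNA. Shortening in mock but not direct samples will implicate handling. Since mirin shortens conventional tracts in these inhibited cells, we will judge MRE11 dependence by rescue with 50 µM mirin in S1 samples.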